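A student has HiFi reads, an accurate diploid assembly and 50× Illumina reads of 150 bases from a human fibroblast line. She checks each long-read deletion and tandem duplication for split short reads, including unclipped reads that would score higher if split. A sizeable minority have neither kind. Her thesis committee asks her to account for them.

**Question 1. Can she conclude that identical repeat copies leave no new junction?**

No. Support also disappears when a distinctive junction is rarely read correctly. Roughly three quarters of unsupported human duplications are distinguishable, and these tend to have around a tenth of the usual clean junction coverage. Repeat identity explains more deletions, although a large minority of those are distinguishable too.

**Question 2. What should she measure?**

She first selects variants at least 4 kb apart, sorts the long reads by allele, and builds each consensus with 2 kb flanks. Each must contain one structural variant of the expected size, match at least three spanning reads closely, and leave no residual variants on its haplotype. Otherwise, consensus mistakes would imitate both novelty and bad sequencing.

She then aligns every breakpoint-crossing 150-base window to the local reference and to a copy carrying only the variant. Expected support (ES) equals the windows scoring better on the edited copy divided by all windows tested.

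Finally, she maps her Illumina reads to the alleles and counts breakpoint crossings with no mismatch or indel. Ordinary depth would include erroneous reads and other repeat copies. A heterozygous junction should get about 25 reads before errors, but her supported variants provide the realistic baseline.

**Question 3. How does she reach and check a conclusion?**

She cross-tabulates the measures and reports class fractions for deletions and duplications separately. ES below 0.3 marks an uninformative junction. ES of at least 0.5 with under five clean reads suggests poor sequencing. A junction can suffer both problems. Two high values call for examining alignment and caller thresholds, because ES credits even tiny gains.

She then simulates 150-base reads at 50× from her assembly. If sequencing is responsible, high-ES variants should acquire support. Her conclusions apply to isolated, cleanly assembled events, and cannot separate dropout, base errors and mismapping or establish GC bias.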